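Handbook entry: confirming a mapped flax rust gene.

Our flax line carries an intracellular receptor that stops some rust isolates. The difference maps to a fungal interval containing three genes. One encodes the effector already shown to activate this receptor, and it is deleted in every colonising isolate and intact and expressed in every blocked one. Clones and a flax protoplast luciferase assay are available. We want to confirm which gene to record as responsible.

Pairing each candidate with the receptor is standard, but it misses suppressors, which show themselves only when a recognised effector is also present. That matters when colonising isolates retain an expressed trigger. Here the trigger's deletion within the interval explains the phenotype, so test pairwise.

1. Omit signal peptides, because recognition is intracellular.
2. Transfect receptor plus neutral DNA to set the baseline.
3. Transfect receptor plus each candidate, since reduced luminescence indicates death.
4. Repeat without receptor to exclude toxicity.
5. Record the deleted gene if it causes receptor-dependent death.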